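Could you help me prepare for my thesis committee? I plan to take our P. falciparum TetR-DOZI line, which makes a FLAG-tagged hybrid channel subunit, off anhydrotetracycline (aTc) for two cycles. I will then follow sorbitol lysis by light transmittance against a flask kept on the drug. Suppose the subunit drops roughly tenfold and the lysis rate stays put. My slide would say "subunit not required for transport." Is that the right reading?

That slide would overreach. Transport in this sort of line can already be reduced on aTc, so agreement between your flasks does not establish that either is normal.

1. Add the unmodified parent, with and without aTc.
2. Measure inhibitor-free lysis at matched stages in three or more independent trials.
3. Plot 1/half-time for every culture, judging each against the parent.

Should both engineered flasks sit equally far below it, leave the cause and the subunit's necessity open, and title the slide "Line is impaired, with no detectable further loss on depletion."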